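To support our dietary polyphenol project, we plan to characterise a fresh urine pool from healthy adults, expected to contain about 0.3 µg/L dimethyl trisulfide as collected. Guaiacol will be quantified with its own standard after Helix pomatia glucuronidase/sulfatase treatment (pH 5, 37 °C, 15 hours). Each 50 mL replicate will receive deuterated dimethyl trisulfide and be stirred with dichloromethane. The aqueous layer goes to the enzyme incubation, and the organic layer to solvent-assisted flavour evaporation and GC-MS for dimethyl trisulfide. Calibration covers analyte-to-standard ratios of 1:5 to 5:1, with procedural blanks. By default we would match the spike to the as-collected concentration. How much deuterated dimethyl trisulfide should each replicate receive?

We have 0.3 µg/L in 50 mL, which gives 15 ng of dimethyl trisulfide per replicate. A matching spike puts our calibrated range at 3 to 75 ng, or 0.06 to 1.5 µg/L. For that to be the wrong choice, the amount reaching the extract would have to differ from our expectation by more than fivefold.

The obvious place for a large increase is the enzyme step. Fifteen hours at 37 °C with a crude snail preparation could generate sulfur volatiles from urinary precursors. But when we follow the layers, the dimethyl trisulfide has already left in the dichloromethane before incubation begins. Only the aqueous layer meets the enzyme, so anything formed there cannot reach this measurement.

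Could we make some during extraction or injection instead? Methanethiol can oxidise and polysulfides can rearrange, but the urine is fresh, and solvent extraction followed by solvent-assisted flavour evaporation is gentle. We have no particular reason to expect a fivefold increase, and a larger spike would not correct such an artefact anyway. Reagent contamination will show in the procedural blanks.

Losses during extraction and concentration affect the analyte and its deuterated standard almost equally, so the ratio survives. We still need enough to detect: assuming a final volume of 100 µL and only half recovered, a 1 µL injection contains about 75 pg, which is reasonable for GC-MS with selected-ion monitoring. Diet will shift individual concentrations, but pooling dampens that variation, and we have fivefold room in either direction.

There is little risk of the default putting us outside the calibration, so we add 15 ng of deuterated dimethyl trisulfide to each replicate before extraction and proceed as planned.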